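Damaged mitochondria linger in cells loaded with a customary dose of BAPTA-AM, a drug that captures calcium. It is tempting to infer that their removal has a special calcium requirement, but the drug also halts the general degradation pathway that digests them. Whenever a tool disturbs two processes behind one measurement, its label is an unreliable guide to the outcome.

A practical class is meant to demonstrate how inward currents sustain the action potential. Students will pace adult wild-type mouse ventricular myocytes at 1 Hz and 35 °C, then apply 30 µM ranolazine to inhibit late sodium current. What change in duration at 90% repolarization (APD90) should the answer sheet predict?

This plan also reads one process through a measurement that several control.

| Part | Mitochondria | Myocytes |
|---|---|---|
| Tool | BAPTA-AM | Ranolazine |
| Intended process | Calcium-dependent disposal | Late sodium current |
| Readout | Clearance | APD90 |
| Second process | General degradation | Possibly potassium currents |
| Resulting error | Role exaggerated | Role hidden or reversed |

The comparison warns against simply predicting shortening, but cannot supply the direction. That is a particular fact about these cells: ranolazine at this dose prolongs APD90, even while inhibiting late current. Students could leave believing that an inward current hastens repolarization. The scarcity in mice of IKr, the drug's textbook off-target, offers no protection, and the responsible target remains unidentified.

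Write "prolongation" on the sheet, leaving its size to a pilot. For the intended demonstration, substitute the more selective eleclazine at 10 µM, which shortens APD90 even in wild-type cells. Have students express each change as a percentage of that cell's baseline and compare it with a vehicle recording of equal length.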